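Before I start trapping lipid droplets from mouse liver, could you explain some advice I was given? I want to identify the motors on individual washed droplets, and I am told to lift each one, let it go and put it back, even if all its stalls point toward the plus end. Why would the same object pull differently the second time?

The cause is unsettled. Release may let different motors rotate into contact, or lifting may reset a contest in which the first team excludes its opponent. Lipid-coated beads with rat brain or Dictyostelium motors usually hold one direction per placement, yet many reverse when returned, and retesting works under either explanation.

Native one-way cargoes are untested, so consider your droplets unresolved after one placement. Lift each clear of track and glass, briefly cut the trap, recapture it and return it to the same microtubule seconds later. Score reversers as carrying both activities, and give the rest more placements.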